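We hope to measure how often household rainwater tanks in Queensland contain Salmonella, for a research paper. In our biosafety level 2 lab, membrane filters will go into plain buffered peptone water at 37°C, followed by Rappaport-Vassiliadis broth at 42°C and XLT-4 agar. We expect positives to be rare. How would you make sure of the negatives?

Most people would add a second selective broth. Yet in southeastern US creek swabs pre-enriched with novobiocin at 42°C, two broths at 37°C can still miss a fifth of positives or more. If that carries over to rainwater, you would undercount.

Streak broth-negative pre-enrichments straight onto XLT-4, including some from low-recovery months. With rare positives, go beyond the usual 30–60. Incubate at 37°C for 24–48 hours and confirm purified suspects with antiserum. Include similarly stored blank and Salmonella-spiked controls, repeating if either fails. If any sample confirms, review broth temperatures and media lots, and adopt the extra plate.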